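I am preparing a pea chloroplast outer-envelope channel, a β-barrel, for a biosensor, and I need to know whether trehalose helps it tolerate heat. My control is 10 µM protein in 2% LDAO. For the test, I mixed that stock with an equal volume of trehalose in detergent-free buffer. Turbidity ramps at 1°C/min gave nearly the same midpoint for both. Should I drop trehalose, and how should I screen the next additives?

Keep trehalose for now. Mixing halved both protein and LDAO, and although their ratio stayed the same, that dilution may have lowered the midpoint enough to hide a benefit. Losing detergent can cost more protection than you gain by thinning out the protein, even while micelles remain in great excess. This behaviour is documented for only one barrel in one detergent, so map it for your channel.

Start by converting everything to molarity. With 1% LDAO near 43 mM, both your samples have about 8,600 detergent molecules per protein.

Next comes the most important work, which is two additive-free series. Make 5, 10, 15 and 25 µM channel in 1% LDAO. Separately, make 20 µM in 4% and dilute it twofold three times with plain buffer. Higher concentration may mean earlier aggregation in the first set but later aggregation in the second, so either alone could mislead you.

Take circular dichroism spectra and test for oligomers while the samples are still cold, since dilution can alter folding too. Then heat at 0.5, 1, 2 and 5°C/min, reading 340 nm against blanks containing matching LDAO.

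Extract the midpoint Tm and width w from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. If no transition appears, leave Tm unreported. Graph Tm against concentration and ramp rate, and settle on a low protein level where the channel is folded, the curve reaches its plateau and the trends are straight.

If 5 µM, 1% and 1°C/min qualifies, simply dilute your control with buffer exactly as you dilute the test with trehalose. Keep those settings for every additive.

Verify any hit with fresh refoldings and a 215 nm circular dichroism melt. Keep the two kinds of midpoint separate, as turbidity often gives the lower one, and treat neither as equilibrium stability if aggregation is irreversible.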